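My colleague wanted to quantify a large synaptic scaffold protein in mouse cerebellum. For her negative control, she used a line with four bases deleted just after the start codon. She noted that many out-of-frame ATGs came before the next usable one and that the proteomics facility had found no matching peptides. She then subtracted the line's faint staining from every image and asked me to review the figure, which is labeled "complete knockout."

Faint staining can arise when a frameshifted message survives and is translated, probably from a later in-frame ATG. Neither intervening ATGs nor missing peptides exclude this. Her subtraction could therefore erase about a tenth of the wild-type level, although that estimate is thinly supported and genes will differ. She should stain wild type, mutant and a verified, transcript-free deletion together, then calculate the residual fraction as (mutant − null)/(wild type − null) using unsaturated mean intensities. Meanwhile, she should subtract only no-primary background and relabel the figure "strongly reduced, with possible residual protein."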